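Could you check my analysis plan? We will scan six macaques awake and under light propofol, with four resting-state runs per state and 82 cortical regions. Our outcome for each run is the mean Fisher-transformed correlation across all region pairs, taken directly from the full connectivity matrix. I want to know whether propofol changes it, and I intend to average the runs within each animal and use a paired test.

Your paired comparison fits the question. Macaque anaesthesia comparisons need extra pipeline variants when the outcome is principal gradient range from diffusion map embedding. There, the similarity kernel and the share of connections kept affect which states differ significantly, and light propofol is among the conditions affected. Your outcome is an average over the whole correlation matrix. It passes through no thresholding, kernel or embedding, so those settings do not exist in your analysis.

Preprocess both states in the same way and apply your usual motion criteria. For each run, transform the correlations with z = arctanh(r) and average the entries above the diagonal. Average the runs within each state, then subtract the awake value from the propofol value for each monkey.

Plot the six differences to look for an animal that dominates the result. Calculate t as their mean divided by their standard error, with five degrees of freedom, and report the mean change with its 95% confidence interval. Go ahead with the paired test as you proposed.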